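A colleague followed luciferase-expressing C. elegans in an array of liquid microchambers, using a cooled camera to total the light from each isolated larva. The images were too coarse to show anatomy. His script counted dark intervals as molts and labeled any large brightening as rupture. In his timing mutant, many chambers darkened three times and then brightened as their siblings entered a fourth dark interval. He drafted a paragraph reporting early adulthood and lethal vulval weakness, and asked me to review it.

The brightening sits exactly where the fourth dark interval belongs. That placement raises the possibility that these larvae began another molt and could not free their pharyngeal cuticle. A camera reads the same feeding-dependent light as a plate luminometer, so it has the same ambiguity. The script alone cannot support early adulthood, vulval weakness or death.

I advised him to interrupt the next recording after the brightening and retrieve larvae by chamber position, together with mutant siblings that darkened normally. They must come from the array, as growth on agar may abolish the defect. Under DIC optics, he should look for old cuticle anchored through the mouth plug and for a partly torn-out pharynx, then look for extrusion at the vulva. Well-developed embryos in the uterus would weigh against instant death.

If the heads confirm it, his paragraph should describe four attempted molts, three of them completed, in liquid microchambers. He needs that check because the association has been seen anatomically in only one mutant background, and the source of the added light is unknown.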